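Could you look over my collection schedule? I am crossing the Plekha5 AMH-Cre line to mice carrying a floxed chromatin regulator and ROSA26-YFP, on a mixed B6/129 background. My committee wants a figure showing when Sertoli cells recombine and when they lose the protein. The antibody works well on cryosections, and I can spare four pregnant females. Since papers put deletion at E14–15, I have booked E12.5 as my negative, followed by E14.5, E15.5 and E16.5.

Centering collections on the cited date risks missing both events, because that date only means "recombined by then." This driver can label essentially all Sertoli cells by E12.5, with protein gone about a day later.

Stain your E12.5 litter first. If labeling is complete, use the others at E11.5 (sexed by PCR), E13.5 and, if protein persists, E14.5. Score YFP and protein loss separately, reporting each as an interval between stages. Labs report mixed timing and E11.5 is not a proven negative, so check both in your colony.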